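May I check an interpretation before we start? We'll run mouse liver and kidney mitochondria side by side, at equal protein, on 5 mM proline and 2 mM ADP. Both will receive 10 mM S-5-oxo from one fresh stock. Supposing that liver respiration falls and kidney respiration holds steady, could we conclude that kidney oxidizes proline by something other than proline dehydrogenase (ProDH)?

A bad batch of inhibitor would be most people's first thought, but a liver response to the same stock would answer that. The gap is that your positive control and your negative result would come from different materials. A control shows that a tool works where it was tested. Elsewhere, the tool may leave its target functioning, which looks exactly like a bypass.

Liver would thus vouch for your bottle without showing that kidney ProDH had been blocked, and you might spend months seeking an alternative enzyme. In fact, your supposed result is the one to expect from S-5-oxo at this dose: liver is inhibited and kidney is essentially unmoved. No one has established why. Yet tetrahydro-2-furoic acid (THFA) suppresses both proline respiration and ProDH activity in the two tissues.

So no, resistance to S-5-oxo would not exclude ProDH. Add chambers with 2, 5 and 10 mM THFA for each organ, leaving proline at 5 mM because it competes with the inhibitor. Back these up by measuring enzyme activity in alamethicin-permeabilized samples, with the two inhibitors at matching doses. If THFA lowers both kidney readouts, attribute the respiration to ProDH, whatever S-5-oxo does.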